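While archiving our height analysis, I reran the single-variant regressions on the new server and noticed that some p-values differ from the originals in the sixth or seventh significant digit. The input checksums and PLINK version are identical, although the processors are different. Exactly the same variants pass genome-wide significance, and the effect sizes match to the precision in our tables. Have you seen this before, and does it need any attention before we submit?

This is a well-known effect, and it needs no attention before you submit. Different processors can make numerical libraries do the same arithmetic in a slightly different order, which changes the rounding in the last few digits. With identical inputs, the same significant variants and matching effect sizes, you have reproduced the analysis.

Keep the original results as the version of record, and add a line to the archive giving the PLINK build, both processors and the size of the differences. That will save anyone rerunning it from worrying when the output checksums don't match.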